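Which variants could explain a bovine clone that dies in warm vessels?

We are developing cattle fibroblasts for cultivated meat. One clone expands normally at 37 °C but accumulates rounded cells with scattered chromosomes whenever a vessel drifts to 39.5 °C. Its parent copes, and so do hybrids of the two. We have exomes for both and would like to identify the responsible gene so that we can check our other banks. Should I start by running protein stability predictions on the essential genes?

Best answer: Start with those scattered chromosomes. Confirm the mitotic defect by staining, then rank the clone's own homozygous or hemizygous variants by their genes' roles in chromosome segregation. Include stops, frameshifts and canonical splice changes along with missense changes and in-frame indels.

Your clone might entirely lack a protein that cells need only when warm. Stability predictions would miss that, and essentiality measured at 37 °C would wrongly demote the gene. An unstable essential protein remains possible, so try wild-type cDNA rescue with the best functional matches of both kinds.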